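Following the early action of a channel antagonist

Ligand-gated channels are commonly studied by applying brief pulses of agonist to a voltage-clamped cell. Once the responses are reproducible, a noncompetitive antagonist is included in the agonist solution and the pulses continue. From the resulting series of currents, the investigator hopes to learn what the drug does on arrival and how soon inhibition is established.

Each response reflects both how much drug has bound and how it alters gating. Allosteric antagonists can initially increase current, so binding speed alone cannot predict direction. With low GABA on unexposed Drosophila RDL, lotilaner gives roughly 130% of the control peak first and 70% thereafter, whereas fipronil inhibits immediately.

Therefore, co-apply drug with agonist at EC10 or below to a never-exposed cell. Divide each pulse's peak and end current by the last control's, without averaging pulses. Evidence for the overshoot is narrow, so test each new drug and receptor.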